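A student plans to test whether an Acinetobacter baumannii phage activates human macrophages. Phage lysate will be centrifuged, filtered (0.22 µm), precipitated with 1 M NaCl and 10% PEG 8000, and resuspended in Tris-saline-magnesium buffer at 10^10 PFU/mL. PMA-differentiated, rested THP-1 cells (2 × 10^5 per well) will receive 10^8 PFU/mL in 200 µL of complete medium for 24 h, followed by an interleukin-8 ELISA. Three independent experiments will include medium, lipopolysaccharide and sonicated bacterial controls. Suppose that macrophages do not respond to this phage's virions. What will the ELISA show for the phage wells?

Lysis of A. baumannii releases lipooligosaccharide endotoxin, outer membrane vesicles and lipoproteins along with the phage. Centrifugation removes cells and large debris, but much of this smaller material passes a 0.22 µm filter. PEG and salt then precipitate vesicles and endotoxin aggregates together with the virions, and resuspension removes none of them. PMA differentiation leaves THP-1 cells highly responsive to these materials, and serum supplies proteins that help deliver endotoxin to TLR4.

The question is whether dilution makes this negligible. The stock is diluted only 100-fold. As a rough estimate, such preparations contain thousands to hundreds of thousands of endotoxin units per mL, leaving the equivalent of about 1 to 1,000 ng/mL in the wells. Interleukin-8 can be induced at or below the bottom of that range, so carryover is very likely to matter.

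Endotoxin could conceivably kill the macrophages and suppress the signal. That would require extensive death before secretion, whereas these cells generally survive such exposure for 24 hours and release interleukin-8 within hours. Residual PEG, salt and magnesium are too dilute to matter much.

The phage wells will therefore most likely show interleukin-8 well above medium, possibly approaching the lipopolysaccharide and sonicate controls, even though the virions are inert. Those controls show that the cells respond, but cannot identify the stimulus in the phage stock. The student should purify the phage further, for example by caesium chloride banding, dialysis and endotoxin removal, then measure titre and residual endotoxin. Useful comparisons are a phage-free host lysate taken through the same preparation and a control matched for endotoxin. TLR4 blockade also helps, although it leaves lipoprotein signalling intact. With inert virions, interleukin-8 should fall towards baseline as purity rises at constant PFU.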